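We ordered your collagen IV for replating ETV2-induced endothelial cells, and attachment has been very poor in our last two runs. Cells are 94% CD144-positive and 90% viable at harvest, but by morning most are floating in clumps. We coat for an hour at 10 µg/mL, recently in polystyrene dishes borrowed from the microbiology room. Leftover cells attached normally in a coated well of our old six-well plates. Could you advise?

The borrowed dishes are the most likely cause. Microbiology Petri dishes are usually untreated polystyrene, which is hydrophobic and often supports attachment poorly even after coating, so cells stick to each other instead. Normal attachment in your old six-well plate suggests that both the cells and the collagen IV are fine.

Please switch back to those plates, or to dishes labeled "tissue culture treated." You can check the borrowed ones by reading the sleeve or placing a drop of water on an unused, uncoated dish. It will bead up on untreated plastic and spread more on a treated surface.

For the next run, dilute the collagen as you did for the successful well and scale the volume by area. At 10 µg/mL, 1 mL in a six-well plate well gives about 1 µg/cm², and the equivalent is roughly 2–2.5 mL for a 60 mm dish or 6 mL for a 100 mm dish. Too little solution is the other plausible cause if you moved to larger dishes without increasing the volume. Coat for one to two hours at 37°C with the whole surface covered, and aspirate just before seeding at your usual density.

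To confirm, seed one cell suspension into a borrowed dish, a treated dish and an old six-well plate, matching collagen and cells per cm². Cells should be attaching and starting to spread within two to four hours. If only the borrowed dish fails, you have your answer, and you may be able to rescue its floating cells by moving them promptly to a coated, treated well.

If you must use untreated dishes, try 30–50 µg/mL overnight at 4°C on a single dish first, although buying treated plastic is more reliable and usually cheaper than the extra collagen. Should attachment also fail on treated plastic, fibronectin at 10 µg/mL can keep your work moving while you send us the collagen lot number, diluent and storage details.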